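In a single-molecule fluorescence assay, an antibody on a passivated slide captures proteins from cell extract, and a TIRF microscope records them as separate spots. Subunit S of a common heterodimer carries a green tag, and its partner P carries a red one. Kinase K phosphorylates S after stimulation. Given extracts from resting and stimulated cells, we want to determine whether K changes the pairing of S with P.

The customary design tethers S and counts green spots that are also red. Its weakness is that almost none may carry K.

Let r be the resting P/S ratio, f the fraction of dimers bound to K, and d the proportion of those losing P upon stimulation. Assume unbound dimers stay unchanged. Tethering S gives

R = (1 − f)r + fr(1 − d) = r(1 − fd).

Tethering K excludes the unbound population, leaving

R = r(1 − d).

The relative change is thus 1/f times larger, a hundredfold when f is 0.01.

Accordingly, coat the slide with antibody against total K. Load enough extract to exceed counts on a control IgG surface, subtract that background, and calculate

d = 1 − R(stimulated)/R(resting).

Constant tag detection efficiencies cancel. Measure captured K with a third label to verify that S/K holds steady. Proportional loss of green and red means only reduced binding.

The derivation assumes that K stays attached during imaging and does not switch its preference toward free S. If altered complexes accumulate after release, tether S instead. Running both surfaces checks this.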